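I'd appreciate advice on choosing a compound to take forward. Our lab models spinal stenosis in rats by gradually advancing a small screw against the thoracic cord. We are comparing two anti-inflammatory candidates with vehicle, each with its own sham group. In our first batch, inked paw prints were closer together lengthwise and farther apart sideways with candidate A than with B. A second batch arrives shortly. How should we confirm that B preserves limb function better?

A trail of prints reflects both what a rat can do and what it finds comfortable. Cord damage shortens and widens steps through weakness, but tender paws can produce the same trail. If A protects motor pathways while increasing sensitivity, the ink could lead you to discard the better motor treatment.

Make the motor decision with two endpoint tasks. First, video the rats swimming at 25–30°C, where buoyancy relieves their feet, and calculate distance per second from steady swims that never touch a wall. Second, train them on a slow rotarod for half an hour a day over five days, then average three accelerating runs. The mouse settings are 3.5 to 35 rpm with a 500-second limit, so pilot these on spare rats. Avoid earlier training, which might conceivably treat the condition. If the shams all hit the limit, use their swimming to detect drug effects unrelated to compression.

To explain the prints, collect sensory data with them in all arms, at baseline and at two-week intervals. Following an hour's habituation, score withdrawals from ten von Frey applications to each paw. In mice, the filament is 0.4 g and animals exceeding two baseline responses are dropped from pain analyses, but you will need a force suited to rats. Include tail flick, averaged over three readings, because heat sensitivity may diverge first.

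A weak rat may feel the filament without pulling away. If you can, anesthetize the animals at the end and measure lumbar dorsal horn field potentials during progressively stronger sural nerve stimulation, comparing response size as well as threshold.

Present sham-adjusted performance, pain and gait as separate results. If A trails on both tasks, your preference for B stands. If A leads but its rats are more sensitive, guarding is likely, and prints changing before expected motor onset would add suspicion. This reasoning comes from scant mouse data, so repeat the inking after a non-sedating painkiller and see whether the gap closes.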